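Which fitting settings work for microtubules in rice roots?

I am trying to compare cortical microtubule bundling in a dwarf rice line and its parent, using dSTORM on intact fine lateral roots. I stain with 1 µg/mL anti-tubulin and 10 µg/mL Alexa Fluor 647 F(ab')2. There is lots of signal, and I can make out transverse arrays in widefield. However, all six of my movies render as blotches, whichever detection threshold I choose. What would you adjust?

I would adjust the staining, because your secondary may be 100-250 times too concentrated. Single-emitter fitting needs separate flashes against a dim background. A fraction of the dye is always emitting, so densely labeled bundles give overlapping flashes. The wall also prevents you from relying on TIRF, which means out-of-focus label adds to the root's own glow. No threshold will undo that.

Try this with fresh material:

1. After fixing and mildly digesting the walls, reduce autofluorescence with sodium borohydride (1 mg/mL, 20 minutes).

2. Leave your primary as it is. **Bring the secondary down to 0.04 µg/mL**, with parallel tubes at 0.02, 0.1 and 0.4 µg/mL. Allow three hours at 37°C, wash, and fix again.

3. Image slightly below the critical angle, with fiducial beads for drift. You want 20,000-30,000 frames at around 20 Hz and flashes that last two to three frames.

4. Work out the precision σ for every tube from σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²). N is the photon count per flash, s is the point spread function's standard deviation, a is the pixel size, and b is the background noise in photons per pixel. Make sure your software includes b, as it can outweigh everything else in roots.

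5. Keep whichever dilution gives the lowest σ without losing filament continuity. Lingering haze means you should use less. Dotted filaments despite well-separated flashes point to underlabeling or structural damage.

6. Validate by aligning roughly 30 isolated, point-like clusters and checking that their full width at half maximum approximates 2.35σ. In a good preparation, single microtubules come out 50-60 nm wide and pairs about 70 nm apart are distinguishable.

I would expect you to land near 0.04-0.1 µg/mL, but that is an Arabidopsis figure with modest support, and not every lab finds the same. Let your own tubes decide for rice.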